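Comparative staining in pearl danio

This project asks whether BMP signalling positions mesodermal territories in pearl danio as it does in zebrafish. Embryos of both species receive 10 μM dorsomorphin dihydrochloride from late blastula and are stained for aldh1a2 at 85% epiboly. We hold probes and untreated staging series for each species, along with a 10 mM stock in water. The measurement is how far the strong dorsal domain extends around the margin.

The usual shortcut is to dose embryos in their chorions, but in zebrafish this reportedly removes much of the salt's effect. A difference in drug access could therefore pass for an evolutionary difference.

1. Dechorionate before dosing, including controls, so that the chorion cannot confound the comparison. For zebrafish, apply 0.5 mg/mL pronase at about 3 hours until the first chorions give way. Pilot the digestion on pearl danio, whose tolerance may differ.
2. Rinse three times in E3 to clear the enzyme. Keep embryos submerged on thin 1% agarose, because plastic tears them.
3. At sphere to dome, use 5 μL of stock or water in 5 mL of E3, and incubate dark at 28°C. Stage by morphology, since species may develop at different rates.
4. Confirm moderate ventral expansion of aldh1a2 in zebrafish, which shows that the drug is active.
5. Include intact siblings of each species, with and without drug, on the first run. The zebrafish evidence is a single unquantified observation, and it may not carry over to pearl danio.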